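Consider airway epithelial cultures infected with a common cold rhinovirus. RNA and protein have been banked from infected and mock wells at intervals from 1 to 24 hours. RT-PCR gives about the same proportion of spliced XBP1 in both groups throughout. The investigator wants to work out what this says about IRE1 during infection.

Spliced RNA production is roughly cleavage rate × fraction rejoined by RTCB. If rejoining falls, production can stay flat despite increased cleavage. IRE1 signalling to JNK requires neither step. Flat splicing therefore cannot establish inactivity.

It follows that we need an upstream measure. From 1 hour onward, using lysates containing phosphatase inhibitors, calculate R = (phospho/total IRE1, infected) ÷ (phospho/total IRE1, time-matched mock). If R exceeds 1 beyond replicate variation, score IRE1 active and report splicing separately. Support comes from Salmonella and is mixed, so check RTCB and IRE1-dependent JNK activation in these cultures.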